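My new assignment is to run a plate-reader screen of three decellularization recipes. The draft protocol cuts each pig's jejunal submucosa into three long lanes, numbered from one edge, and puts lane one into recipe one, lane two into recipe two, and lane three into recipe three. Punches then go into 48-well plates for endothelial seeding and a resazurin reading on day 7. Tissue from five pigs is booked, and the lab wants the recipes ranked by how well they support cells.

Those lanes worry me. Smooth and wrinkled tissue lie side by side, so a recipe could win simply by getting the smooth lane. That survival advantage can exceed the differences between recipes, and DNA or collagen checks won't expose it. Neither will shuffling wells.

I'll map both regions by eye and randomly distribute punches from each among all three recipes before treatment. Then I'll compare recipes within each region, using pigs as replicates. I don't know the regional gap in resazurin units, so I'll measure it within each recipe too.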